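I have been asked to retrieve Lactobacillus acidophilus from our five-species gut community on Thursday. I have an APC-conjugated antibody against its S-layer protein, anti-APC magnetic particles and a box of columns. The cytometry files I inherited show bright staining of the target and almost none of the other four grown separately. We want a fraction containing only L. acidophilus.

Those files tell me what the antibody binds, but what sticks to the bound cells? Any attached species would reach my eluate too. I'll therefore label, bind the particles, wash out the serum so it cannot inhibit the enzyme, and give the cells 15 minutes at 37 °C in 0.25% trypsin-EDTA before the column. That should detach passengers and leave my target fluorescent and magnetic. Support for this is narrow, so I'll keep half undigested to compare recovery, then plate and sequence both eluates to see who is there.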